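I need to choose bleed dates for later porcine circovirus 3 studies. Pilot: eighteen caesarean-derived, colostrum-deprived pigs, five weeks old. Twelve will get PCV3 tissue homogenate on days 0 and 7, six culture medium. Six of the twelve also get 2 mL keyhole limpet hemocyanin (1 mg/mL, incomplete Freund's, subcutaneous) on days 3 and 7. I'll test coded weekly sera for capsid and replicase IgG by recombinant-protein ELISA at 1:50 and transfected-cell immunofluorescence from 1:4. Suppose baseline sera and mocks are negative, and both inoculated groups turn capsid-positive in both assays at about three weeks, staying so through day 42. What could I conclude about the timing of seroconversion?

I'll start with where the IgG could come from. These pigs received no colostrum and are negative at baseline, so maternal antibody is out. The homogenate could carry donor antibody, but that would be diluted throughout the pig, peak soon after dosing and then decline. It could hardly stay undetectable at 1:4 on day 14, then appear and persist through day 42.

Next I ask what the IgG binds. Hemocyanin and adjuvant might raise nonspecific binding, but pigs without them convert at the same time, and two assay formats agree. That points to their own anti-capsid response.

Between pig and readout, some early antibody could be tied up by circulating antigen or fall below detection. To shift my schedule, that loss would have to hide a whole week's response. Agreement at 1:4 and 1:50 argues against a large dilution effect, and detectable antibody is what later bleeds will measure anyway.

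I would conclude that capsid IgG becomes detectable about three weeks after the first inoculation and lasts at least to day 42, with no evident shift from hemocyanin at weekly resolution. If day 21 is the first positive bleed, conversion falls between days 14 and 21, or 7 to 14 days after the second dose. That timing belongs to this two-dose regimen and does not establish replicase kinetics. For comparable studies I would bleed on days 0, 14, 21, 28 and 42, adding day 17 or 18 if onset matters.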